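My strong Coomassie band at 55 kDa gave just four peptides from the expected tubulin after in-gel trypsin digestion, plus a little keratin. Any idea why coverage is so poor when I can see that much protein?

Most likely, digestion or peptide recovery was poor, but check the chromatogram first.

If it's weak and your instrument standard looks normal, repeat with 1 mm gel cubes, fully destained, reduced, alkylated and dehydrated in acetonitrile. Swell them on ice for 45 minutes in fresh trypsin (12.5 ng/µL in 50 mM ammonium bicarbonate) so the enzyme gets inside. Cover with buffer and digest overnight at 37 °C. Extract twice with 50% acetonitrile, 5% formic acid, and pool with the digest liquid, which already holds many peptides.

If there are strong, unassigned peptide peaks, suspect the search. The band may mostly be another protein, such as IgG heavy chain after an immunoprecipitation. Search the full species proteome plus contaminants and any expression host, checking that the cysteine modification matches your prep.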